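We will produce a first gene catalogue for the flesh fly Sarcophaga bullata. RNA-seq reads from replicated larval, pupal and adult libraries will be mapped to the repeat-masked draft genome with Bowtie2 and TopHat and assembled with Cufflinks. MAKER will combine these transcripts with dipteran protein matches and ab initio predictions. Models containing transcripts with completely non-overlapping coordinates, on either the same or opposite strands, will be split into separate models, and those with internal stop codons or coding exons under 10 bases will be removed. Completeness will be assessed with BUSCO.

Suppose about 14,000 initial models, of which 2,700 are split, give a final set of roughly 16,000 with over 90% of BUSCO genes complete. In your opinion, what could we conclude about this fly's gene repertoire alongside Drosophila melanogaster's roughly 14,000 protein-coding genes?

Let's follow what each step does to the count. Splitting adds at least 2,700 models, more than our whole excess over Drosophila, so could it be cutting real genes? Patchy coverage can leave two Cufflinks fragments from one gene on the same strand. However, true isoforms almost always overlap, while neighbouring fly genes are readily fused during annotation, so the rule should mostly make repairs. We split about a fifth of the initial models, and if those were mostly intact genes, we would struggle to keep BUSCO completeness above 90%, provided we score the final proteins. Some fragmentation could still hide among poorly expressed genes.

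Masking and filtering have side effects too. Masking can hide real genes or miss transposon genes, and the ten-base rule discards some genuine genes with microexons. Draft scaffolds can also divide or duplicate genes. Together these could plausibly move the total by a thousand or two, without changing its general scale.

We can conclude that we have a largely complete first catalogue of about 16,000 predicted genes, broadly comparable to Drosophila's repertoire. The extra 2,000 do not establish an expansion, since we are comparing a draft with a heavily curated annotation. Claims about particular gains would need orthology analysis and inspection of those loci.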